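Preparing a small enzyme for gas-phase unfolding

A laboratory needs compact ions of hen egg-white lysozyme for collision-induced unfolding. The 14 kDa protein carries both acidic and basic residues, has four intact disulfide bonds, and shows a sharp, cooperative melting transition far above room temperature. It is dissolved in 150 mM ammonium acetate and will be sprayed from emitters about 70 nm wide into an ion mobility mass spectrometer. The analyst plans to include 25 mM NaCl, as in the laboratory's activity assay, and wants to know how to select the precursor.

The planned buffer is reasonable. Salt works against compact ions when a disordered chain is held together by attraction between oppositely charged regions. Raising the ionic strength screens that attraction, so the chain opens in solution and sprays as more extended, more highly charged ions. Such a protein calls for dilute buffer without NaCl.

Here, the cooperative melting transition and intact disulfides identify a stable fold. Its size is set by a packed core and covalent cross-links, which modest salt will not release. Emitters narrower than 100 nm tolerate this amount of NaCl, and salt can even make folded proteins appear slightly more compact. The ordinary procedure therefore applies.

1. Prepare the enzyme in 150 mM ammonium acetate with 25 mM NaCl, as planned.

2. Spray with gentle source settings so that the ions do not unfold before selection. Keep those settings and the emitter size constant between runs.

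3. Record mobility for every charge state, and convert it to collision cross section (CCS) using the instrument's normal calibration. A folded protein should give a few low charge states with narrow distributions.

4. Normalise each distribution to unit area, multiply it by that state's share of the spectral intensity, and add the results. Confirm that the mean CCS and the compact fraction agree across replicates.

5. Choose an intense, low-charge ion whose measured mobility is compact. Isolate the same adduct range each time so that the runs are comparable.

6. Raise the collision voltage in regular steps, recording mobility at each step to build the unfolding curve.

The assay salt can stay in the sample throughout. There is no need to search for a more dilute buffer to keep this enzyme compact.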